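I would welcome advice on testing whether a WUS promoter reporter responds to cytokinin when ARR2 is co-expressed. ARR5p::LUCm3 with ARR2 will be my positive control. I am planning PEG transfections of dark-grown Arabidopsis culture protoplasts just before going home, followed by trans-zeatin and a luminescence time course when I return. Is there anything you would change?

I would move the transfections to the morning. In such protoplasts, an overnight wait makes your ARR5 control brighter while stripping away most of its relative response, so even a responsive promoter can appear inert. Six hours is the usual rest, and eight is workable for WUS with ARR2.

Work at about 25°C and balance total DNA with empty vector. Prepare two or more independent transfections per condition, supplying at least four mock and four hormone wells. After the rest, add D-luciferin to 200 µM and confirm matching baselines for an hour. Add trans-zeatin to 1 µM, or mock, and read straight away for up to 10 hours. Report the ratio and the difference of the treated and mock curve areas.

The loss is established for the ARR5 reporter in one culture. Before calling WUS negative, split a batch across 6-hour, 8-hour and overnight rests, read them identically, and compare both measures with replicate scatter.

For your first run, rest the ARR5 control for six hours and WUS for eight.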